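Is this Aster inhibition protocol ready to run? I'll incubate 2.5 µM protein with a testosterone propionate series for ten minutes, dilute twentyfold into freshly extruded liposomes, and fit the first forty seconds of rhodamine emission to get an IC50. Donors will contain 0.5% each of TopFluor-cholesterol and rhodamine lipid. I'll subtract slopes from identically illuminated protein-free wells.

Bleaching is what people usually query, and your subtraction covers it. My concern is that you equilibrate binding without lipid and measure immediately after introducing it. Membranes act as a sponge for hydrophobic molecules, so inhibition established in their absence can fade in their presence. Your forty seconds will probably capture protein that hasn't yet shed its steroid into the liposomes, making the compound look far more effective than it is.

I'd change the protocol. Preincubating Aster with excess steroid gives a nearly flat start, longer with each increase in dose, followed by rapid transfer that your fit could miss. Instead, incubate steroid with liposomes for two minutes and add protein last, to 125 nM, which leaves almost no lag. Read every ten seconds for at least ten minutes and inspect the whole curves before taking slopes. If any still lag, lengthen the incubation until they stop changing. Inhibition is partial whichever goes in first, so don't force your IC50 fit down to zero activity.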